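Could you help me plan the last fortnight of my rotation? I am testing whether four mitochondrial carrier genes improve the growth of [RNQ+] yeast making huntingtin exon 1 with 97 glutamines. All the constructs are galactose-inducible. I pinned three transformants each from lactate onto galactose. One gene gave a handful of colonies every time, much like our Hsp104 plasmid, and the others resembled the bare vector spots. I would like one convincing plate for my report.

Plates like yours can arise when Q97 aggregates before a co-induced suppressor has had time to work. Only a few cells pull through, probably by gradually losing Rnq1 seeds. Count those colonies against vector, because their recurrence makes that gene promising. Next, grow every strain overnight in selective 2% galactose, match densities, and spot tenfold dilutions beside lactate-grown samples. Score mainly the preinduced spots, where true suppression should become uniform growth. This approach has had little testing, so first confirm that it gives even Hsp104 rescue while vector remains inhibited.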